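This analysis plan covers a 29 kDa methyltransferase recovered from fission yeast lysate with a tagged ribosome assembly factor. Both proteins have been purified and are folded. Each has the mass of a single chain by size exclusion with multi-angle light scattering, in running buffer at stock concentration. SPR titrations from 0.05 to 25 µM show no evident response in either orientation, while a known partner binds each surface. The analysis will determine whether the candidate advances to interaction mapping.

Two negative orientations can mislead when a candidate is a noncovalent homo-oligomer. A bait may capture free subunits in lysate through a surface that becomes buried once the purified protein assembles. Here, light scattering shows that both proteins are monomeric even at stock concentration. There is no subunit interface to uncover, so the standard analysis applies and no acid dissociation step is needed.

1. We will subtract the reference channel and buffer injections from every sensorgram.

2. We will calculate the expected Rmax for one site as immobilized response × analyte mass / ligand mass, and use the known partners to estimate each surface's active fraction.

3. We will plot the corrected response against concentration and compare it with the scatter of the blanks. We will fit an affinity only if a specific, reproducible, concentration-dependent signal emerges.

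4. If both orientations remain at background, we will report no detectable direct binding under these conditions and remove the candidate from mapping. Its recovery from lysate may reflect a bridging partner or nonspecific capture.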